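Two substances that land at the same place on a measuring scale get reported as one, usually the one we wanted. Take arginine on an anion-exchange column. It comes through early, and unwashed glass vials contribute a peak at almost the same moment, probably from something the surface releases. The software adds them together, and arginine reads high. Position alone cannot tell you what a peak contains.

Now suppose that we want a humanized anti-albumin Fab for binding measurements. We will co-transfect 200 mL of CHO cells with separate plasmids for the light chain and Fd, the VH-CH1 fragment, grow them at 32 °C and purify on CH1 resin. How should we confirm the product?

Both chains weigh about 25 kDa, so different pairs coincide in size and will be counted together. Fab is our arginine, and the intruder is Fd paired with itself, inflating purity and active concentration. But no water blank will expose this one, because the cells make it.

Some humanized heavy chains escape the chaperone BiP and are secreted as stable, disulfide-linked homodimers despite co-transfected light chain. CH1 capture, SEC-MALS, gels and melting temperature all look right, so they cannot show that Fab predominates. Calculate the Fd–light, Fd–Fd and light–light masses, and search for each by non-reduced intact LC-MS. If dimer appears, increase the light-chain plasmid, then recheck mass and binding.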